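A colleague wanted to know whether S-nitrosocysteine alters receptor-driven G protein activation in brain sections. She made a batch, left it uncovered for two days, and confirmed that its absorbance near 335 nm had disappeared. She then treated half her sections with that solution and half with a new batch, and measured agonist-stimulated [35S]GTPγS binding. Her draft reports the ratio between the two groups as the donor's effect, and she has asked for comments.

Spent donor is the customary blank, but lost absorbance proves only that the donor is gone. What remains can suppress stimulated binding almost completely, so her ratio could show enhancement even where fresh donor inhibits. The evidence covers just one donor and aging condition, so she should test her own stock against untreated and pH-matched vehicle sections across several receptors, including adenosine A1, subtracting each treatment's basal binding. General suppression rules it out as a control. To establish specificity, she should reverse the fresh effect with 1 mM dithiothreitol during labeling and reproduce it with fresh S-nitrosoglutathione.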